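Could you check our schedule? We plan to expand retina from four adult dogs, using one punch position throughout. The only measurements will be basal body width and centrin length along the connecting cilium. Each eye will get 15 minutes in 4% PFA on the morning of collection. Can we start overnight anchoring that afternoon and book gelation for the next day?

Regional variation might worry a reviewer, but you sample the same position each time.

A short fixation carried over from mouse does invite a question, because it can secure sturdy structures while leaving fragile ones to deform. In dog it damages outer segments, probably by stabilizing their membrane stacks too little. Imaging those calls for 3 hours in 4% PFA and 24 hours in 2%, which preserves them better without detectably altering expansion or ciliary protein localization.

That damage can only spoil a result that depends on outer segments, however. Both your measurements lie in the basal body and connecting cilium, for which brief fixation is adequate. Keep the 15 minutes, anchor overnight at 37°C in 2% acrylamide and 1.4% formaldehyde, and cast the gels the next day as planned.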